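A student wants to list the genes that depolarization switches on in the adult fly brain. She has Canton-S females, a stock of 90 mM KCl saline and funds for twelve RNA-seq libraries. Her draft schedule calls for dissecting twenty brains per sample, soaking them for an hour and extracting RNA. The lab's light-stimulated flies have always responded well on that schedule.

**What would her list mostly contain?**

It would mostly contain stress genes, including heat-shock genes. KCl induces activity-regulated genes more slowly than optogenetic or thermogenetic firing, so the borrowed hour is too short.

**Would weak markers mean that depolarization failed?**

They need not. At 60 minutes, she should expect hr38 to rise only about 2.5-fold and sr about 1.5-fold.

**What should she change?**

She should keep the brains in KCl for 90 minutes and lyse immediately, including time-matched saline and freshly dissected controls. The peak is not established, so spare brains could test 120 minutes by qPCR.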